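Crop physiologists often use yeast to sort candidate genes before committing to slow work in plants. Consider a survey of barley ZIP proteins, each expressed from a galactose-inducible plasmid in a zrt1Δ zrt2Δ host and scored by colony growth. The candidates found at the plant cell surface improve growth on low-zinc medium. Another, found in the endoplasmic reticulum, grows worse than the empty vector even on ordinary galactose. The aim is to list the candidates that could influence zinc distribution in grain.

Low-zinc complementation suits the surface proteins, but the ER candidate needs a different test and should be listed as unresolved meanwhile. By releasing luminal zinc, it may raise cytosolic zinc enough to hinder growth, despite the host's weak uptake. Discarding it could mean losing an active transporter.

The most useful experiment is chelation inside the cell. Prepare galactose plates with and without 20 µM TPEN, and spot equal dilution series of the candidate and vector strains on each. EDTA is a poor substitute because it acts mainly outside cells. If the vector strain fares badly, repeat with less TPEN. Look for a smaller difference between strains that comes from better growth of the candidate itself. That outcome points to cytosolic zinc excess, since further zinc deprivation should not cure general expression toxicity. A difference that shrinks only because the control declines is not rescue.

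Supplementation is secondary, because a sick strain may tolerate any extra stress poorly. Where capacity permits, use 3 mM ZnCl₂, as less may miss the sensitivity. Poorer growth corroborates rescue by TPEN without showing that the protein reached the plasma membrane. Better growth favors ER depletion. If neither additive matters, the candidate remains undecided.

For confirmation, induce both strains and measure ZRT1 promoter-luciferase, which responds inversely to cytosolic zinc. Also follow p-nitrophenyl phosphate hydrolysis at 405 nm in lysates matched for protein, since alkaline phosphatase indirectly reflects secretory zinc. Transport should lower both signals. The ER can lose zinc without that loss being the cause of slow growth.

With TPEN rescue alone, annotate the gene as "consistent with zinc transport into the cytosol." This reasoning derives from indirect evidence on a single insect protein, so barley ZIPs may differ. Check it with an inactive mutant and with zinc add-back, because TPEN also captures other metals. Location in yeast requires separate evidence.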